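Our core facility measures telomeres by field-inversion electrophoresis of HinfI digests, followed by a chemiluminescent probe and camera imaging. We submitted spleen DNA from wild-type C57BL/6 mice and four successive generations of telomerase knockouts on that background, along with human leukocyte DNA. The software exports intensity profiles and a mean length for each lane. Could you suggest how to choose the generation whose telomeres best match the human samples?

The detail that matters is that both species were sized as HinfI fragments. Whatever the instrument, these include roughly 10 kb of subtelomere in your mice and only a few kilobases in humans. A generation that matches on the blot would have considerably shorter repeats.

Use your generations as a calibration series.

1. Quantify the digests fluorometrically and run equal amounts together. Keep exposures within the linear range.

2. From background-subtracted intensities ODᵢ at lengths Lᵢ, obtain I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ).

3. Fit M = S + kI to the mouse lanes. The intercept S is the length remaining when no repeats are left. Inspect the fit, since uneven loading or interstitial repeats can distort it.

4. Choose the generation by comparing M − S, with its uncertainty, against human values corrected with their own offset.

Run the shortest samples on a constant-field 0.7% gel too, to catch fragments below about 5 kb. If M lies near S, measure those tracts by nanopore sequencing.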